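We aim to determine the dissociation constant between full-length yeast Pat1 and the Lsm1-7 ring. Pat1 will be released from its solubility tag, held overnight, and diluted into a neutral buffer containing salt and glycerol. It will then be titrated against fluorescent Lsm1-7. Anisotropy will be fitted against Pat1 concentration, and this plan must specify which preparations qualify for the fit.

Only soluble, binding-competent Pat1 will qualify, since protein held in condensates would distort the concentration axis. Pat1 can condense at submicromolar levels, and dilution is not known to reverse this. Its condensates resist salt and glycerol, though the dose range explored is limited. Arginine dissolves them, and less is needed when they are fresh.

A pilot will therefore compare buffer, NaCl, glycerol and graded arginine at one hour and 24 hours after condensation, at equal pH and protein concentration. We will image and spin the samples, quantify supernatants by gel, and test Lsm1-7 binding. Never-condensed Pat1 with matching additives will expose interference with binding.

Why does arginine succeed, and why does waiting matter? The cause is not settled. Arginine may compete for contacts that strengthen with age, but that is a guess, and the procedure does not depend on it.

Unless salt or glycerol restores binding-competent protein, we will drop the overnight hold, use the lowest effective arginine concentration early, and keep that concentration constant across the titration.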